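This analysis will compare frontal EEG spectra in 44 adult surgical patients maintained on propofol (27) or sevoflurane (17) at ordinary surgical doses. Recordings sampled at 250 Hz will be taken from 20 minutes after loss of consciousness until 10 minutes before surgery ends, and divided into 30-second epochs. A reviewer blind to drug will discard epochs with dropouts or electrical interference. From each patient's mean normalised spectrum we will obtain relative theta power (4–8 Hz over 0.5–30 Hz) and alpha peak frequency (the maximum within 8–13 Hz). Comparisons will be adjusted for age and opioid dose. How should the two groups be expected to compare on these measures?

I know that both drugs produce strong frontal slow waves and alpha oscillations at surgical doses. Propofol usually leaves a trough between them, whereas sevoflurane tends to slow the alpha rhythm and fill in the theta range.

Could a steeper non-rhythmic background imitate that? If the spectral exponent differed by 0.5, power at 9 Hz would gain only about 5% relative to 10 Hz. For the prominent alpha peaks typical of anaesthesia, I roughly estimate a shift of 0.1 to 0.2 Hz. A whole hertz would need a nearly flat peak or a much larger tilt. Background can contribute to theta power, but steepening also increases delta power in the denominator, so it need not raise relative theta at all. I doubt it would drive either result.

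I also wonder about slowed alpha spilling below 8 Hz. Its lower shoulder will add some theta, making the measures partly related, but most adult peaks should remain within the search band, preserving the direction of the comparison.

After adjustment for age and opioids, I expect sevoflurane to show higher relative theta power and a lower alpha peak frequency, roughly 9 Hz against 10 to 11 Hz with propofol, with overlap between patients.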